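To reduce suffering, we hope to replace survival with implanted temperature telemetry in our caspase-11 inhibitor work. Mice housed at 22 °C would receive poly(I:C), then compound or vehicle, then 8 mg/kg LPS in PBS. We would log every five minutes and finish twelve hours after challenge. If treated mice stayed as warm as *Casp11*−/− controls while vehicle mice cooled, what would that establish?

The instrument is new, but it still reports a whole-body state on which several pathways converge. When those pathways must cooperate to produce a change, silencing any one prevents it. Measuring more precisely won't reveal which was silenced.

Both TLR4 and caspase-11 contribute to LPS shock, so a warm mouse might have had either blocked. You would have shown that the compound prevents early hypothermia, and calling that caspase-11 inhibition could mislabel a TLR4 antagonist. I am extrapolating from lethality here, so check with primed *Tlr4*−/− mice. If they also stay warm at 8 mg/kg, your traces cannot separate the two targets.

For survival, it is known that poly(I:C) priming can leave a requirement for TLR4 in place. The challenge must be raised until *Tlr4*−/− mice succumb too, which takes something like 25 mg/kg and spares only about a quarter of *Casp11*−/− mice. Those figures are approximate, so pilot nearby doses with telemetry in both knockouts and wild types. Continue that pilot beyond 48 hours, with humane endpoints, because animals lacking TLR4 decline more slowly. At the lowest dose that reliably overcomes them, see whether they cool clearly more than *Casp11*−/− mice. Adopt temperature as your readout only if they do, and then require the compound to lessen cooling in *Tlr4*−/− mice too.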